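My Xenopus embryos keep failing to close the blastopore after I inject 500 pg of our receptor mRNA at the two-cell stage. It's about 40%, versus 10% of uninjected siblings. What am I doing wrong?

My best bet is too much mRNA, although you may be doing nothing wrong, since many receptors disrupt gastrulation through their normal signalling. Injection damage and a dirty RNA preparation are the next suspects.

To separate these, inject one clutch with 50, 150 and 500 pg of receptor mRNA, alongside 500 pg of GFP mRNA, water and uninjected siblings. Use at least 30 embryos each and score when controls reach stage 12.5 to 13.

If only the receptor causes defects, use the lowest dose that gives your intended readout. An inactive mutant expressed at the same level will tell you whether signalling is responsible. If water also causes them, use a finer needle, recalibrate to 5 nl or less, and inject into the animal hemisphere. If both RNAs do but water doesn't, repurify them, wash well with 70% ethanol and check for a single band on a gel.

Your 10% background is a little high, so choose evenly cleaving embryos, dejelly gently and culture at 16 to 18°C. Inject in 3 to 4% Ficoll, then move to 0.1× MMR before gastrulation, because high salt promotes exogastrulation.

If you need the high dose, target ventral blastomeres at the four-cell stage with a tracer to spare dorsal movements, or use animal caps if you only need a signalling readout.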